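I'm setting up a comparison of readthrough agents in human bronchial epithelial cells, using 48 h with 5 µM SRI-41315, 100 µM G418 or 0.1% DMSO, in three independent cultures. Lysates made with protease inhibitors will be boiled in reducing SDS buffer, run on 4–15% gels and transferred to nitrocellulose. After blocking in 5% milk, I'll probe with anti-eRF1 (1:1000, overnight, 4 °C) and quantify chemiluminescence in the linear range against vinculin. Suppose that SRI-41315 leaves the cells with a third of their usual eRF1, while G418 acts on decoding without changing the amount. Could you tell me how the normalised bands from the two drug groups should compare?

Within the linear range, band intensity tracks protein amount, so SRI-41315 should give about a third of the normalised eRF1 signal seen with G418.

That could be distorted if G418 changed the vinculin reference, through either slower translation or readthrough of its stop codon. But vinculin is abundant and fairly long-lived, and readthrough extends only a small fraction of new molecules. Hiding the difference would require a roughly threefold shift in vinculin between groups, which is implausible here.

The expectation therefore holds. With DMSO set to 1, the eRF1 band near 50 kDa should read about 0.33 for SRI-41315 and about 1 for G418, with ordinary scatter among your three cultures.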